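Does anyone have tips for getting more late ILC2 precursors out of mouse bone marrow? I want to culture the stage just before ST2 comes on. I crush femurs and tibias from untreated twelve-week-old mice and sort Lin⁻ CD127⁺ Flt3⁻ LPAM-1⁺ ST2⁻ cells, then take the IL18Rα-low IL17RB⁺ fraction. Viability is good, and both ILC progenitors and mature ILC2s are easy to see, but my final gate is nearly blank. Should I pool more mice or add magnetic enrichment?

You are probably discarding the cells at two gates, and more marrow would fix neither. LPAM-1 is α4β7, which wanes as IL17RB rises, so few late precursors pass an LPAM-1⁺ gate. Your IL18Rα-low gate then removes the survivors. That receptor stays on throughout commitment and fades only in cells that already express ST2.

Try this hierarchy, adding PD-1 to your panel if necessary.

1. Start with live single cells negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Keep the CD127⁺ CD135 (Flt3)⁻ population.
3. Leave LPAM-1 ungated, but record it along with CD25.
4. On a plot of ST2 against IL18Rα, choose the ST2⁻ IL18Rα⁺ cells. Stay with ST2 for this exclusion, since around 5% of ILC2s would slip through a CD25⁻ gate.
5. Display PD-1 against IL17RB and sort the PD-1⁻ IL17RB⁺ cells. Those with both markers are early committed precursors, and those with PD-1 alone are uncommitted progenitors.

Draw the lines from fluorescence-minus-one tubes. Your progenitors show what positive PD-1 and IL18Rα staining looks like, while your ILC2s do the same for ST2 and IL17RB.

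On the first run, compare LPAM-1 histograms across the three fractions. Expect bright progenitors and dim late precursors. Apply your old gates to the new population to see how much each removed, and test any future gate that way.

To check identity, fix a separate sample and make sure the population is negative for T-bet and RORγt. Do not rely on GATA3 brightness, which is high even before commitment. Plate live cells on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml), and look for mainly CD25⁺ ICOS-high ILC2s on day five.

This scheme has a thin evidence base, and bulk culture cannot show that every cell is committed. Use clonal assays if you need that claim, and recheck the gates if you move to inflamed animals.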